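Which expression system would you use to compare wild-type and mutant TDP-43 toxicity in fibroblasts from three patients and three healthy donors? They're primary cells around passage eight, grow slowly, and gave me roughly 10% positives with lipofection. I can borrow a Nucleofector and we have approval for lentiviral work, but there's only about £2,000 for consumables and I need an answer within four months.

I would use doxycycline-inducible lentivirus, with a single Tet-On vector carrying puromycin resistance. It transduces slow-growing fibroblasts well and lets you select pools before the toxic protein is expressed. You can also match expression between constructs, which matters because excess wild-type TDP-43 is itself toxic.

Make wild-type and mutant with the same small tag, plus a GFP control, giving 18 pools. Package in HEK293T cells with psPAX2, pMD2.G and PEI, using one batch of each virus for all donors. Transduce overnight with 4 to 8 µg/ml polybrene, aiming for 30 to 50% positive cells, then select at the dose your kill curve gives, usually 0.5 to 2 µg/ml puromycin. Freeze spare cells first, use tetracycline-free serum and try to finish by passage 15, as senescence could swamp a donor difference.

Pilot 10 to 1,000 ng/ml doxycycline in one patient and one healthy line. Then seed about 3,000 cells per well in 96-well plates and count live and dead cells with Hoechst and propidium iodide at days three and six, refreshing doxycycline every two days. Normalise each pool to its uninduced wells, and check expression and localisation through the tag, since fibroblasts may show mislocalisation with little death. Do three runs, but treat the donor as the unit for comparing patients with controls. With three per group, only large differences will show.

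Allow a month for cloning, a month for virus and pools, and six weeks for assays, leaving two spare. Roughly £500 for plasmids and cloning, £900 for culture and packaging, and £400 for detection should fit if you make the virus yourself.

If you have no working virus by week six, borrow the Nucleofector and score only tagged cells at 48 to 72 hours. It is quicker and suits acute effects, but it uses around half a million cells per cuvette, causes death of its own and would soon eat your budget.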